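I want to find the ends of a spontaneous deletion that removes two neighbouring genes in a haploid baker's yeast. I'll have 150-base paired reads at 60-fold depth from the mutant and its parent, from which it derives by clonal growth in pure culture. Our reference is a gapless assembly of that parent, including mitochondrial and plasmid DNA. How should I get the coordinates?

You'll be reading positions from partly aligned reads, so it matters whether they have a true home in the reference. When a strain carries a segment that the assembly omits, its reads can collect on a matching repeat and mimic a sharp breakpoint at an undamaged locus.

That requires a source of unrepresented DNA, and you have none. The mutant inherited everything from one parent, whose whole genome is your reference.

Use ordinary split-read calling. Align both strains, find where the mutant's coverage falls away over the two genes, and collect the clipped reads at either edge. Their tails should align to the opposite edge, and pairs straddling the gap should appear too far apart. Report those edges as the deletion's ends, giving a range if they share identical sequence; if that sequence is longer than a read, as with Ty or delta repeats, expect no clipped tails and take the range from the repeats flanking the lost coverage.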